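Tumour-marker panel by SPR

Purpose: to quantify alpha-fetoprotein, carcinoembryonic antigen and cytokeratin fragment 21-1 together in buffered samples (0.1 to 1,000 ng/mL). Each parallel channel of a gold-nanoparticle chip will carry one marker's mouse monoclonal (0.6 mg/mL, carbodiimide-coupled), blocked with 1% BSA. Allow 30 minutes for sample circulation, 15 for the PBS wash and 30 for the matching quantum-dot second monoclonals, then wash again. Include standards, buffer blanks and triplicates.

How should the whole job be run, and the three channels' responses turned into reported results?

I first ask what separates these samples from their standards. Both are buffered, so there is little matrix difference, and any bulk refractive index mismatch disappears when I read in PBS after washing.

The samples do contain three markers together. Could one channel capture the others? These proteins are unrelated, and each has its own monoclonal pair, so appreciable cross-binding is unlikely. With pooled detection antibodies, a wrongly captured marker could be labelled, and a buffer blank would not cancel that. Still, it would matter mainly at extreme ratios: 0.01% cross-response from 1,000 ng/mL would mimic 0.1 ng/mL. Running each top standard alone once covers that case.

I also wouldn't expect antibody loading or quantum-dot background to cancel between channels. They should cancel between samples and standards on equivalent surfaces, so each marker needs its own blank and curve.

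I would run the job as planned: couple, quench, block and establish a PBS baseline, then circulate sample for 30 minutes, wash for 15, apply conjugates for 30 and wash again. Blanks, mixed standards spanning 0.1–1,000 ng/mL in the sample buffer, and unknowns all go in triplicate on fresh or demonstrably regenerated surfaces. My response is the final washed signal minus the signal just before conjugate addition, corrected for that channel's blank. I would fit each calibration separately, typically with a four-parameter logistic, interpolate, and report each marker's mean and spread in ng/mL. Results below the quantification limit are reported as such, and those above range are diluted, rerun and corrected for dilution.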